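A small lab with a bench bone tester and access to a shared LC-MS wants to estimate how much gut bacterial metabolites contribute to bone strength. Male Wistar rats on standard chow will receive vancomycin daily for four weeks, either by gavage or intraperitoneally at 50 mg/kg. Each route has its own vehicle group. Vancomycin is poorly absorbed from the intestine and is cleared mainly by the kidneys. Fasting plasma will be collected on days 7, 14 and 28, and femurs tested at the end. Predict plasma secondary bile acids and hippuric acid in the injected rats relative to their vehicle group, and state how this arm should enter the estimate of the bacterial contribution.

It is tempting to treat the injected rats as having systemic drug exposure with an intact microbiota. But poor absorption describes movement out of the gut, and mainly renal clearance still leaves room for some drug to enter it through bile or across the intestinal wall.

A 300 g rat receives 15 mg daily. If just 1% reaches the intestine, that is 150 µg in perhaps 10 g of contents, or about 15 µg/g. Susceptible Gram-positive anaerobes are inhibited at around 1 µg/mL. The 1% is my guess, and binding to gut contents will reduce activity, but even a few times less could matter. Whatever arrives is poorly reabsorbed, and dosing continues for 28 days, whereas bacterial populations can shift within days.

The clostridia that carry out bile acid 7α-dehydroxylation are a small, vancomycin-sensitive population. I therefore expect deoxycholate and related secondary bile acids to fall relative to injected vehicle controls, plausibly by day 7 and more clearly later, though perhaps less than with gavage. Hippurate depends substantially on bacterial conversion of chow polyphenols to benzoate, so it should probably fall too, although a wider range of organisms contributes.

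Kidney injury could raise hippurate and affect bone, but as I recall, rat nephrotoxicity usually requires doses several times higher, so I doubt it will dominate. Fasting limits meal effects, and the separate vehicle groups cover handling and injection.

If both routes suppress these metabolites, subtracting the injected effect from the gavage effect removes part of the very contribution being sought. Equal bone changes could even be misread as showing no bacterial role. The subtraction also would not correct for systemic drug effects, since gavaged rats absorb so little.

That risk of underestimation is serious enough that I would not use the injected arm as a microbiota-spared control. I would estimate the bacterially associated effect from gavage versus its own vehicle, and report injection separately as a mixed systemic and gut exposure, interpreted against its measured metabolites.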